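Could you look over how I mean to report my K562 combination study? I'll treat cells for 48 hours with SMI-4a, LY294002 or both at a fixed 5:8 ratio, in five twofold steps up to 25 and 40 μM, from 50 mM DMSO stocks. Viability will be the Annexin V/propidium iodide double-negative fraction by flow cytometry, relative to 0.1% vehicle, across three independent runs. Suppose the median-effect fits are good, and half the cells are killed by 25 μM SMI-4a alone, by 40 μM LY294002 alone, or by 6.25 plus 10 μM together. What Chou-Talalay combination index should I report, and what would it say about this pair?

I start from what median-effect analysis needs. It grew out of enzyme inhibition and assumes a well-defined affected fraction with an orderly dose response. Annexin V/propidium iodide scoring of suspension cells supplies that fraction, the fits are good, and all three half-kill doses lie within the tested range, although the single agents sit at its top.

Could solvent or total compound mimic synergy? The highest combination contains 0.13% DMSO, barely above the control. The combination that determines the index needs only about 0.03%, and its 16.25 μM total drug is less than either single-agent dose. Neither can plausibly explain the extra killing.

I also wonder about selectivity, since LY294002 inhibits other kinases at these concentrations. That limits claims about mechanism but leaves the index intact.

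I would report CI = 6.25/25 + 10/40 = 0.50 at 50% cell death, with a fourfold dose reduction for each drug. The pair is synergistic in killing K562 cells at 48 hours and a 5:8 ratio, needing half the dose predicted by additivity. That is consistent with cooperation between Pim and PI3K inhibition, though it does not itself prove those targets responsible.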